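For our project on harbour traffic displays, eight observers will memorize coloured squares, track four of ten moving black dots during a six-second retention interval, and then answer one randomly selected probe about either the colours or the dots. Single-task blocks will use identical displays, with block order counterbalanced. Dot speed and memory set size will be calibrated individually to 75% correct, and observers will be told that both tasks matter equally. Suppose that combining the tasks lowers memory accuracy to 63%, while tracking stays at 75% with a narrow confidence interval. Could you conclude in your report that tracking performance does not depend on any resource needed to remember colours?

Tracking accuracy records how well observers track with whatever resources they actually devote to the dots. An unchanged score would occur if tracking needed nothing that colour memory uses. It would also occur if the tasks shared a resource and observers gave tracking its usual allocation, leaving memory to absorb the shortage.

Several simpler explanations can be set aside. Calibration to 75% keeps tracking away from ceiling and floor, so a cost had room to appear. Eight observers is a small sample, but the narrow confidence interval argues against a substantial average loss hidden by noise. Identical displays control for the dots merely masking the colours, and counterbalancing addresses practice and fatigue. Random probing prevents observers from knowing which task they can safely abandon on a given trial.

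None of this fixes how they divide their effort. An instruction that both tasks matter equally does not ensure equal sacrifice, and tracking has a natural claim to priority. A target lost during a brief lapse is usually unrecoverable, and the moving dots demand attention continuously, while colours can fade unnoticed. The fall in memory from 75% to 63% is just what protecting tracking would produce. If the probe has two alternatives, that is nearly half of the above-chance performance. The loss does not prove a shared resource, since tracking could disrupt storage in one direction only, or uncertainty about the probe could impair retrieval. These data cannot separate those accounts. Doing so would require varying task priority and seeing whether tracking falls as memory recovers.

The report therefore cannot conclude that tracking is independent of the resources used for colour memory, because there is a serious risk that prioritization concealed the dependence. It should state that, under equal-priority instructions, combining the tasks impaired colour memory while tracking accuracy was maintained.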